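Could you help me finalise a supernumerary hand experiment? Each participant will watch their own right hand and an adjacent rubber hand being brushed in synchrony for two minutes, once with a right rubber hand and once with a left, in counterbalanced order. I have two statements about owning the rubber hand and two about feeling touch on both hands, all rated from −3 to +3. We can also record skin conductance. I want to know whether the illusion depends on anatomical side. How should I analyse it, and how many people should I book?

Make the two ownership statements your primary outcome. A left rubber hand can feel less like one's own while still producing vivid touch on both hands, so a four-item average could cost you about half your power.

1. Word ownership without reference to side, as in "The rubber hand felt like part of me."
2. Average the ownership pair within each condition, and compare conditions with a paired t-test.
3. Analyse the touch pair as a secondary outcome. Expect little change, although support for that expectation is slim. High ratings with the left hand would not mean your control had failed.
4. If you want to claim that side affects ownership more than touch, calculate each person's right-minus-left difference for both scores. Subtract the touch difference from the ownership difference and test the result against zero. Calling touch unchanged requires an equivalence test with bounds chosen beforehand.

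Book about 25 people for roughly 80% power on ownership, assuming a standardised paired effect near 0.6, and refine that number with a pilot. Skin conductance responses to threatening each rubber hand offer an independent check, but that effect is smaller, so book about 50 if you include it.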